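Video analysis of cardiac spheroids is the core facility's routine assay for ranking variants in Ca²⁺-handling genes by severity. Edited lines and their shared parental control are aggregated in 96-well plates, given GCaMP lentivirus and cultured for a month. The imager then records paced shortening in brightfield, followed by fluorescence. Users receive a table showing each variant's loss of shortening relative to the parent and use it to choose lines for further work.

1. Reserve virus-free wells for every line, and base the ranking on them. A month of Ca²⁺ binding by GCaMP can partly treat a mutant while impairing the parent, so a severe variant could look mild in an entirely labeled plate.
2. Add dose-matched empty-vector and GCaMP wells for each line. Comparing empty-vector with virus-free wells reveals effects of transduction itself.
3. Repeat over independent differentiations at fixed age, pacing and medium Ca²⁺, since all influence shortening.
4. Within each condition, compute R = mean variant shortening / mean parental shortening. Severity is the virus-free 1 − R.
5. Compute I = R(GCaMP) / R(empty vector) for each variant, because variants may respond differently. Values above one point to a concealed deficit. Derive confidence limits from the line-by-vector interaction on log shortening, including batch.
6. Review unnormalized shortening to distinguish variant improvement from parental decline, and mark fluorescence results as coming from potentially rescued spheroids.

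Support for this effect is limited to one phospholamban background. Return to labeling every well for any line whose confidence limits rule out an important bias in either direction.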